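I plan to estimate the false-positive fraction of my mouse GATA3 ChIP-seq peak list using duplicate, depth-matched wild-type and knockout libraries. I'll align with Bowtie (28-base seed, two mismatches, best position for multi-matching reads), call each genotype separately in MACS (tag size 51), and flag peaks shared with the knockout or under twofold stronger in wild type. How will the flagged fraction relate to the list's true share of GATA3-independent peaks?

My first thought is about reads that match several positions. Giving each one a single location can pile reads onto repeats and create peaks. To bias the estimate, though, those piles would have to form preferentially in one genotype. With the same read length, reference, settings and a similar strain background, they should appear in both and be flagged, which is correct for GATA3-independent peaks.

Next I ask what the bench steps do besides recovering GATA3. Formaldehyde traps bystander proteins, sonication favours open chromatin, and the beads and antibody retain some unrelated DNA. The knockout goes through all of this too, so it reproduces those backgrounds, including antibody cross-reactivity. Removing GATA3 could close some chromatin and let an artefact pass as genuine. To change the overall picture, a substantial share of artefacts would have to both lose their knockout call and fall more than twofold. I would expect that at a minority of loci if the cell populations are comparable, although a knockout that changed cell identity would be a poorer control.

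Finally, I consider the thresholds. A weak artefact might narrowly miss being called in the knockout, but the twofold rule should usually catch it. Some chance peaks will still escape, while some real sites with high background will be flagged. Both errors mainly affect the weak end of the list, and they act in opposite directions.

I therefore expect the flagged fraction to be a reasonable approximation of the true GATA3-independent share, with no large bias built into the procedure. That assumes the knockout really lacks the protein, since residual GATA3 would inflate the figure. I would count each flagged peak once, report the fraction by peak strength, and treat individual calls near the cutoff as less certain than the overall estimate.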